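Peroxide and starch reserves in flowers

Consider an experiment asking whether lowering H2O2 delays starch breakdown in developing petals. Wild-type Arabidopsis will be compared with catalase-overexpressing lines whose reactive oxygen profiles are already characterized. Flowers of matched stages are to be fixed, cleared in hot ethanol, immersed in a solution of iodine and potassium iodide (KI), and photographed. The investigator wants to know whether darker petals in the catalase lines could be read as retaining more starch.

Use the standard iodine stain, and read stronger blue-black color as more retained starch. The KI in this procedure calls for no added controls.

Iodide complicates interpretation when it is given to living tissue to scavenge H2O2. Successive doses heighten superoxide staining in Arabidopsis petals, a finding drawn from one probe's unquantified micrographs. Outcomes vary by laboratory, and the staining declines in ROS-overproducing mutant or pathogen-exposed roots. Such experiments need stains for both oxidants beside mock controls to determine the direction, and their phenotypes should not be assigned to peroxide removal alone.

Here the flowers are fixed and cleared before they meet KI. Dead petals cannot mount a stress response or change their superoxide production through feedback, and no oxidation-sensitive probe is present to give a false signal. Their starch content is already set. Iodide serves only to dissolve iodine and form the polyiodide that colors starch.

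Stain all genotypes for the same time, rinse in water, photograph under uniform lighting, and compare starch staining stage by stage.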